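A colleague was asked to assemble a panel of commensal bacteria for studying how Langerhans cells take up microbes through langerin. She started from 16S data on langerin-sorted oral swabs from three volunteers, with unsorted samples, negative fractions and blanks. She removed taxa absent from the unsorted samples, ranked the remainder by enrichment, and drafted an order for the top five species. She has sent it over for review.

Positive fractions arise by concentrating stained cells, including ones too scarce to register in unsorted swabs. Her filter may therefore have removed useful panel members. Before ordering, she should recover the deleted taxa that recur in positive fractions across volunteers, leave them unscored, and demote those similarly represented in blanks or cell-matched negatives. Apparent environmental strays still qualify, because an uptake experiment needs binders whatever their source. She should culture these alongside her top five and admit those whose staining is inhibited both by 20 µg/mL mannan and by 10 mM EGTA.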